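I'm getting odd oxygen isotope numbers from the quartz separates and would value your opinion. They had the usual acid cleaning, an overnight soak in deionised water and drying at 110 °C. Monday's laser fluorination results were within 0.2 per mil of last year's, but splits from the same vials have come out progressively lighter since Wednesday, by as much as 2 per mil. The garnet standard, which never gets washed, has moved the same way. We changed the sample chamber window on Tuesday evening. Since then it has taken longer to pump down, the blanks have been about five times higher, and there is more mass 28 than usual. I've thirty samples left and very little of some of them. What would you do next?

Stop running samples and check the new window seal, because it is very likely leaking. Slow pump-down, higher blanks and extra mass 28 all point to air getting in. The accompanying moisture is isotopically light and releases oxygen on fluorination, which fits the direction of your drift. The unwashed garnet moving too clears your quartz preparation.

1. Move the remaining samples to a desiccator. Remove the reagent and purge by your normal procedure before opening anything, since moisture will have produced HF.
2. Isolate the pumped chamber and log the pressure. A steady rise means a leak, while one that levels off suggests water adsorbed during the window change. Mass 40 rising with 28 confirms air. Spray helium around the window, then any other fittings you disturbed.
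3. If it leaks, reseat the window with a new seal of the specified material. Inspect for chips, hairline cracks and grains on the sealing faces, and tighten gradually in a cross pattern. If it still leaks, try another window. If it is tight, test the line section by section, including the valve seats.
4. Either way, bake under vacuum overnight, gently and within the window and seal ratings. Then repeat short prefluorinations until the blank is back to Monday's level. Bake out any molecular sieve traps too.
5. Run four or five garnets and a plentiful quartz of known value, including aliquots as small as your smallest samples. Blank contamination hits small ones hardest, so an offset that depends on size means you aren't there yet. I'd want normal yields and values within about 0.2 per mil on two successive days.

Then restart with the plentiful samples, running a garnet and a blank every five or so, and leave the scarce ones until last. Keep Monday's data, but rerun everything since Tuesday evening where material allows. A changing blank can't be reliably corrected with a single garnet offset, so flag any results you can't repeat.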